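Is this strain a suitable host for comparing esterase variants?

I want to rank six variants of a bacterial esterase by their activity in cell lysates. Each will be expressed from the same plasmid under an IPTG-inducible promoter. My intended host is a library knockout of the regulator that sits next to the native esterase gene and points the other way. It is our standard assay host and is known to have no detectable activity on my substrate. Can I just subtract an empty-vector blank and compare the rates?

Yes, that comparison answers your question.

A regulator knockout with this gene arrangement causes trouble when someone uses it to argue that the neighboring gene depends on the regulator. A library deletion can take the neighbor's promoter and first codons with it, and that damage alone could explain the missing activity. Such a claim requires mapping the deletion and building a narrower one if it overlaps.

You, however, only need a host without background activity, and you already know that you have one. Whether the native esterase is silent through lost regulation or through direct damage makes no difference to your ranking. Each variant arrives with its own complete coding sequence and the plasmid's promoter.

Here is how to run it.

1. Transform the host separately with the six variant plasmids, the same plasmid carrying the wild-type esterase, and the empty vector.

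2. Grow at least three independent colonies of each. Induce them at the same density, with the same IPTG concentration, temperature and duration.

3. Lyse all cultures in the same way, clear the lysates and measure total protein.

4. Measure initial rates at one substrate concentration, pH and temperature. Dilute the lysates so that rate is proportional to the amount added.

5. Subtract the rate of a matching amount of empty-vector lysate, which also accounts for spontaneous hydrolysis. Divide by the mass of protein in the assay.

6. Express each result relative to the wild-type plasmid, and show the spread among colonies. This gives activity per milligram of lysate protein. To compare activity per enzyme molecule, also measure how much soluble esterase each lysate contains.

In your methods, describe the host as lacking detectable activity on the substrate. There is no need to map or rebuild it for this job, so go ahead with the strain you have.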